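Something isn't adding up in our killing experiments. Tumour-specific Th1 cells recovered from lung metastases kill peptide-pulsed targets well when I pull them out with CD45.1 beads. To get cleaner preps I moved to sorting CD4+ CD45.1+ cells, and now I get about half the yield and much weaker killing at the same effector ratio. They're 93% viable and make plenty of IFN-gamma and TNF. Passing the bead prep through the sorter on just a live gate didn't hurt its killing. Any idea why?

My best bet is that your CD4 gate is discarding the best killers. Your live-gate control largely clears the sorter, leaving the cells you now exclude or the staining.

1. Your gate misses CD4-negative donors. In lung metastases, many activated tumour-specific donors can lack CD4 within a week of transfer. These tend to carry more granzyme and kill better, while CD4+ donors more often make both IFN-gamma and TNF. That fits your killing, cytokines and yield, though losing half the cells is also common with sorting. Check your existing files for CD4-low/negative CD45.1+ lymphocytes. Digestion can also cleave CD4, especially with dispase or crude collagenase, so use a gentler digest if host CD4 looks dim too.
2. CD4 is blocked. Bound antibody can interfere with recognition of MHC class II. GK1.5 is a well-known blocker, and RM4-5 can interfere too. Good cytokine production doesn't exclude this, particularly with PMA and ionomycin, which bypass the receptor. The fix is to leave CD4 unstained.
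3. Other cells in the bead prep were doing the killing. Donor CD8s or carried-over NK cells and macrophages could contribute, especially if unpulsed targets also die. In that case, the sorted result is the more accurate one.

To separate these, split one bead prep three ways: no anti-CD4 with a live gate, anti-CD4 with a live gate, and anti-CD4 with your full gates. Collect the excluded CD45.1+ CD4-low/negative cells too. Recount, then test at matched ratios, such as 10:1 and 3:1, against pulsed and unpulsed targets.

If staining alone reduces killing, it's the antibody. If killing falls only after gating, test the excluded cells and confirm that they express TCRβ and lack CD8, NK, B-cell and myeloid markers. Killing that disappears with MHC II blockade (M5/114, about 10 µg/mL) points to CD4-low/negative effectors, while unaffected killing suggests contaminants.

For the next real experiment, I'd sort live CD45.1+ singlets and dump CD8, CD19, NK1.1, F4/80 and Ly6G. Skip the CD4 gate, since even one that includes dim cells misses the negatives, and measure the CD4-negative fraction on a spare unstimulated aliquot. Use azide-free antibodies where possible and collect into serum-rich medium. If yield is still limiting, return to CD45.1 beads after depleting the unwanted cells, keeping the MHC II blocking control.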